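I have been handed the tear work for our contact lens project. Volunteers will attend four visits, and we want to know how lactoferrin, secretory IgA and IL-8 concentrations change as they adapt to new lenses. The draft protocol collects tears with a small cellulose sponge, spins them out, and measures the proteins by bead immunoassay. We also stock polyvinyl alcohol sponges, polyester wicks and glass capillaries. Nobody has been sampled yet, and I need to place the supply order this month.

My first instinct is to order one lot of sponges and use it throughout. That would make collection uniform, but the sponge could still keep most of one protein while releasing the others. Fish mucus shows how selective this can be: in salmon, wipes tend to pass IgM and retain complement C5, whereas gauze does the opposite. I cannot borrow those preferences for tears, so I need recovery figures for each of my proteins.

Even a fixed fractional loss would matter. The trend across visits might survive, but the concentrations would be too low, and scarce IL-8 could drop below detection.

1. I will collect tears by capillary so that the starting fluid has never touched an absorbent. I will aim for about twenty samples, ranging from weak to strong, and combine collections where volume requires it.
2. I will mix each sample and divide it into four equal aliquots, one for each material and one for the control. The volume should resemble a real collection.
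3. I will load them into identical 0.45 µm centrifugal filters containing comparable amounts of absorbent, leaving the control filter bare.
4. I will spin them together, starting with 13,000 × g for ten minutes at 4°C and checking that this suits tears.
5. I will measure all three proteins against standard curves, with matched aliquots on one plate.
6. For every protein and material, I will calculate percentage recovery as 100 × absorbent concentration / control concentration.
7. I will choose, protein by protein, the material whose recovery stays high across the range. A nonsignificant difference from the control does not prove full recovery, so I will look at the percentages and their spread.

One material will serve only if it passes for all three. Otherwise I will collect separately, fix the site and order, and never pool the fluids. Before ordering, I will confirm that each choice yields enough tears without irritating the eye. A new brand or target will mean repeating the test.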